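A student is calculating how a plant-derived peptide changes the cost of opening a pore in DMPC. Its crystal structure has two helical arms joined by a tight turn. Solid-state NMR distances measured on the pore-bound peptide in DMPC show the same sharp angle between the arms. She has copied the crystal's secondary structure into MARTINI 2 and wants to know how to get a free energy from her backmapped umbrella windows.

Let ξ measure pore opening and s label peptide shape. At equilibrium, P(ξ) = Σₛ P(ξ, s), and G(ξ) = −RT ln P(ξ), up to a constant.

Shapes inside a pore can take microseconds to interconvert. A window lasting tens of nanoseconds therefore samples mainly the terms supplied by its preparation. It follows that the preparation must supply the shape that real pores contain.

This condition fails when a crystal turn is copied for a peptide that actually spans the membrane as a helix. Trapped U shapes can inflate G by tens of kJ/mol, and a fully helical assignment is called for. Here, however, NMR finds the sharp bend within the pore itself. She should keep her turn.

For window i with bias wᵢ, she then has G(ξ) = −RT ln Pᵢ(ξ) − wᵢ(ξ) + Cᵢ. After she discards the first 10 ns, weighted histogram analysis determines the offsets Cᵢ and joins the windows.

Laboratories report uneven results from such preparations, so she should compare three replicas and check her backmapped peptides against the NMR distances.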